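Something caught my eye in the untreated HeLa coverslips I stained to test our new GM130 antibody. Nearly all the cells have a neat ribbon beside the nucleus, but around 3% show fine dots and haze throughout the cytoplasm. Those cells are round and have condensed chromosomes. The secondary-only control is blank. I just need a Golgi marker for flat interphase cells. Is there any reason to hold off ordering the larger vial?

No, go ahead and order it. The round cells with condensed chromosomes are mitotic, and the Golgi normally disperses into small clusters and vesicles during division, giving exactly those dots and haze. Around 3% is a normal mitotic fraction for HeLa. With neat interphase ribbons and a blank secondary-only control, the antibody is behaving as it should. Ask for the same lot if possible, so your working dilution carries over.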